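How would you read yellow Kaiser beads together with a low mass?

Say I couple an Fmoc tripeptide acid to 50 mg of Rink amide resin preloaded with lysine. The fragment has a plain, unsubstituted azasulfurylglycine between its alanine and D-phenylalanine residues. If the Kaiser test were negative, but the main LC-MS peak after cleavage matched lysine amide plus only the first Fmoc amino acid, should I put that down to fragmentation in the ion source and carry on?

Read it as a chain that really lacks two residues. This fragment can deliver mainly its N-terminal amino acid, which also uses up the amine and explains the yellow beads. The evidence is sparse and the mechanism unsettled, but the failure requires an unsubstituted sulfonyl-bound hydrazide nitrogen.

Block that position by treating the N-terminal Alloc tripeptide tert-butyl ester with Fmoc-OSu and sodium carbonate. After ester cleavage with TFA, it couples whole using diisopropylcarbodiimide and HOBt, and you can deprotect and alkylate it later. Stop this batch and restart on fresh resin with the protected fragment.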